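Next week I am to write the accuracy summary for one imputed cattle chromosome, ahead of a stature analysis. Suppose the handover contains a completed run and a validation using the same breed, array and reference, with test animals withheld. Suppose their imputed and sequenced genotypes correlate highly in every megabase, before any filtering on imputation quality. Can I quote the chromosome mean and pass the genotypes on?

A mean misleads when a few badly imputed megabases are swamped by many good ones, as happens around the sheep major histocompatibility complex. Cutting a region from the input is warranted when it stops the run.

Here the run is complete, and every 1-Mb window validates well under matching conditions. Those values precede quality filtering, so no weak stretch has been made to look good by discarding its worst variants. There is no megabase-scale failure for the average to conceal. I'll quote the mean and send the whole chromosome on for analysis.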